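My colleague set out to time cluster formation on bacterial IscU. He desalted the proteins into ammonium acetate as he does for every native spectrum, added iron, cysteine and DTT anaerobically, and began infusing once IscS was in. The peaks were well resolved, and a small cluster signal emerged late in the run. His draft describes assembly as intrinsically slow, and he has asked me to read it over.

The conclusion is premature, because ammonium acetate itself suppresses IscS-driven assembly, however good the spectra look. He should repeat the experiment in deoxygenated 200 mM ammonium formate at pH 8.0. That medium is still partly inhibitory, so he first needs parallel anaerobic reactions in formate and Tris/NaCl, followed by circular dichroism or absorbance at 456 nm. The ratio of their initial slopes will show how much slowness the buffer contributes. He can then check the new MS time course against the optical curve and report it without claiming a physiological rate.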